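A few days in a refrigerator, I read, can make most of the fusion protein on respiratory syncytial virus lose its original shape. The protein is still there but has refolded unprompted, so an untreated sample needn't be a native one.

Likewise, unfixed, thawed brain digests itself during weeks in a warm neuron stain, and the sparse result can pass for real anatomy. The mechanisms differ, but each specimen keeps changing while its owner regards it as finished.

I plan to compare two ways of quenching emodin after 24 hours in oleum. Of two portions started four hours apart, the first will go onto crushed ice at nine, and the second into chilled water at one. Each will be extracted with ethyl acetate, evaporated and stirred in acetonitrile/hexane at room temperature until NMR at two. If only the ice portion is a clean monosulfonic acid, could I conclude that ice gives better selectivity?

My samples will have unequal waits while still reactive, and the older one will have travelled further towards its end products. The stirring flask is my refrigerator or staining jar, and the polysulfonic acids are the perishable originals. I'd be crediting ice with the effect of a four-hour head start.

In those solvents, di- and trisulfonated emodin give up all their extra groups in about three hours, probably by hydrolysis, with no disulfonated isomer left over. Unlike the losses in my reading, this one delivers what I want. I'll take each first spectrum promptly, at the same interval after its quench. Then both crudes get three hours of stirring, unneutralised, and I'll purify once both layers and any solid are free of polysulfonated signals.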